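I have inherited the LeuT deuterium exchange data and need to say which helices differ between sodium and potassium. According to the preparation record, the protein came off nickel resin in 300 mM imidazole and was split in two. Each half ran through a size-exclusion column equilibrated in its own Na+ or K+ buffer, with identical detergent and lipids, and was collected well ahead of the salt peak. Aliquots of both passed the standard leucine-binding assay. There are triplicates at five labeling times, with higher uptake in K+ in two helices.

Could anything besides the ions explain the increase? I would worry if the nickel eluate had simply been diluted into the two buffers. Imidazole would then remain in both, and it can raise exchange in one ion state while leaving the other almost untouched, so matching its concentration would guarantee nothing.

These samples, however, went through size exclusion into their target buffers, and the protein was collected well before the small molecules emerged. That removed the imidazole along with the original salt. There is no meaningful carryover to control for, and an add-back experiment would test a condition these samples were never labeled in.

I will do the ordinary comparison. For each peptide and time, I will subtract mean uptake in Na+ from mean uptake in K+. The standard error is √(s₁²/3 + s₂²/3), using the standard deviations of the two triplicates. I will mark differences that clear our replicate-based threshold, favoring those seen at consecutive times and in overlapping peptides. If the two helices pass, I will report them as less protected in potassium.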